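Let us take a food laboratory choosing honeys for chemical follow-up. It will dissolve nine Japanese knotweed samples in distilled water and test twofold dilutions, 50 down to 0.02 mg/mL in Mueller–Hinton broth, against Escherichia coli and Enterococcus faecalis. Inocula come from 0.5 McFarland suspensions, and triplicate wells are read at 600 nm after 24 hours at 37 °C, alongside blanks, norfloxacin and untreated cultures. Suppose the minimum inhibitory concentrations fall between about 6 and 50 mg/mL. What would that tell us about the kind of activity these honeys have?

Imagine that we send our best honeys for chemical follow-up and find nothing, although the blanks, norfloxacin and untreated cultures all behaved. Working backwards, what could those controls have missed? None contains sugar at the honey's concentration, so we might have mistaken osmotic inhibition for antibacterial chemistry.

Let's put numbers on that. Honey is roughly 80% sugar, so our top well holds about 40 g/L, mostly glucose and fructose. That adds roughly 0.22 osmol/L and lowers water activity by only about 0.004. E. coli grows down to a water activity near 0.95, and E. faecalis tolerates 6.5% salt. Sugar alone would typically need honey at several hundred mg/mL to stop them. We are several times short at 50 mg/mL and dozens of times short at 6, so this explanation fails.

Could acidity have fooled us instead? Honey is acidic, but it carries little total acid, and at 5% or less the broth should keep the starting pH within both organisms' growth range. Fermenting the sugar could lower the final turbidity, but that requires growth first, so it would hardly give us clear wells.

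We can therefore read these MICs, about 0.6 to 5% w/v, as strong antibacterial activity for honey, beyond what its sugar explains. The assay doesn't identify the agent: hydrogen peroxide generated on dilution is a leading candidate, with phenolics or other constituents possibly contributing. Nor does it separate killing from growth arrest. We can reasonably take the lowest-MIC honeys forward, using catalase there to see how much activity depends on peroxide.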